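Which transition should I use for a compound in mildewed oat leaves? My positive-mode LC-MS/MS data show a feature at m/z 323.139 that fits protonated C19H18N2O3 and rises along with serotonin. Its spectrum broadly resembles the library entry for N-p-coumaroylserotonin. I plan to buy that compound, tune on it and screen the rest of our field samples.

First find the acyl ion in your leaf spectrum. Coumaroylserotonin gives m/z 147.044. If you see 131.049 instead, that indicates cinnamoyl, with the extra oxygen on the amine half. The precursor mass is identical, so a method tuned on the standard could miss your compound. Beer from Fusarium-infected malt can contain such an isomer, despite raised serotonin and a similar spectrum, but oats need their own check. Build the transition from the ion you observe, then spike in the standard. A separate peak with a different acyl ion excludes coumaroylserotonin.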